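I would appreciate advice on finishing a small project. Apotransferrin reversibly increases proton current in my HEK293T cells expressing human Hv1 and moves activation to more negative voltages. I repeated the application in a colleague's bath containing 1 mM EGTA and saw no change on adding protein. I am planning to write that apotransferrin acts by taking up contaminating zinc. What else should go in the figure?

Hv1 activation curves from HEK293T cells already sit about 40 mV more negative when the bath contains EGTA or EDTA. That is enough to hide albumin's effect, so your result fits saturated gating as well as zinc uptake. Hold off on the conclusion.

1. Show plain bath, apotransferrin, EGTA and both together at matched pH. From −60 mV, apply 1.5 s steps up to +60 mV every 10 s. Convert current using G = I/(V − Vrev), where Vrev is the reversal potential, and compare Boltzmann midpoints. The EGTA-only curve reveals how much shift was already used up.

2. Return to chelator-free bath and test H140A. Its zinc affinity is much lower, so pure scavenging should give a weaker response.

3. Replace the S3–S4 loop with that of an unresponsive homolog. Be wary of H193 changes, since that residue also coordinates zinc.

4. Measure FRET with and without EGTA, including an unrelated protein of comparable size. Association can survive when the gating effect vanishes.

The chelator's mechanism is unresolved, so allow that binding and metal removal could both contribute.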